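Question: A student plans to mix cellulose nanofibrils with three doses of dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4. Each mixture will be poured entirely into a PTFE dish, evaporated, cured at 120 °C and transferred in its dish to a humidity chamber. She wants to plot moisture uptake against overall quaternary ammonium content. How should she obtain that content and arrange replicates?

Model answer: The amount added can misrepresent the amount present whenever a reagent is fixed only at the end of a process, because it may be carried away beforehand. Nanofibrils treated with this silane at pH 4 and washed before curing can lose essentially all of it, probably through slow condensation. That sequence calls for a day near pH 8.

Such loss requires a discarded liquid, however. Here everything enters the dish, and the ammonium compound cannot evaporate. It remains in the sample whether bonded or not.

She should keep pH 4 and calculate content as millimoles of silane added per gram of final dry sample. She should prepare at least three independent mixtures per dose, include silane-free controls, and treat each mixture as one replicate.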